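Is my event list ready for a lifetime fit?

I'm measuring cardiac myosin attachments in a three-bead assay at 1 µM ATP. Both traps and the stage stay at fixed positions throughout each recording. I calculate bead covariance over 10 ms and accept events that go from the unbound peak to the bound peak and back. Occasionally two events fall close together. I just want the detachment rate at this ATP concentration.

Yes, go ahead with the standard fit.

An extra step can be needed when a trap is steered by isometric feedback. In those recordings, covariance may rise briefly while myosin is still attached, cutting one event into pieces. One then rejoins neighbors if their gap is shorter than two windows and the motor bead's force has not returned to baseline.

Your traps are stationary, so that feedback-associated problem does not apply. Treat the close pairs as separate attachments, since a head that has just let go is still near actin and can bind again. Joining them would lengthen your lifetimes artificially, and the small forces in fixed traps may be a poor guide to which ones to join.

Drop events shorter than your 20 ms dead time, which is twice the window. For a single exponential, calculate k = 1/(mean retained duration − 0.020 s). Check that the survival curve is roughly straight on a logarithmic vertical axis, and bootstrap the events for a confidence interval.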